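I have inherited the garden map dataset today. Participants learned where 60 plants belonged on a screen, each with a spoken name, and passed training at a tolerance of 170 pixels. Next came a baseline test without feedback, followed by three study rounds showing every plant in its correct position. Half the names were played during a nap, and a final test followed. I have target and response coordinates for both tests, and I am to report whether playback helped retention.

I will score the final placements against the studied positions, as usual: error = sqrt((x2 − xs)² + (y2 − ys)²), where (x2, y2) is the final response and (xs, ys) is the target.

The wide tolerance gave me a moment's pause. When people go directly from loose training and an uncorrected test into cueing, they carry their own offsets with them, and a cue presumably strengthens those. Distance between the two responses can then reveal stabilization that error conceals. These participants, however, studied the correct map three more times after baseline. Their baseline responses no longer tell me what they remembered at bedtime. Measuring from those responses could even count a successful correction as forgetting.

With the outcome settled, I will look over the baseline data for likely guesses, flagging errors more than two standard deviations above each person's mean. Those plants may have been learned during restudy, so I will keep them and see whether leaving them out changes anything. I will also match played and unplayed plants on baseline error, so that neither set is harder from the outset.

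For each participant, I will then subtract mean final error for played plants from mean final error for unplayed plants. I will test these differences against zero and give a confidence interval. A positive difference will mean that playback improved accuracy.

A few wild placements could dominate those means, so I will also fit a mixture of a two-dimensional Gaussian centered on the target and a uniform density of 1/screen area, pooling people if trials are too sparse. A response will count as remembered when the Gaussian is its more probable source, and I will compare those rates between conditions.

I can list movement between the tests for completeness, but my conclusion will come from distance to the correct positions.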